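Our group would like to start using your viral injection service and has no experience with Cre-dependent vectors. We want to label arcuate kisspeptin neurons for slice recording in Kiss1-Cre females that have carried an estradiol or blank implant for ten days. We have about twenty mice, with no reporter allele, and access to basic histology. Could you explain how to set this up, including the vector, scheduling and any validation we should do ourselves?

I would inject the virus first and place the implants about three weeks later. Estradiol suppresses arcuate Kiss1, and Cre follows the same promoter, so injecting after implantation could label different populations in your two groups. Once recombined, a vector with a constitutive promoter no longer needs Cre.

Request AAV-EF1a-DIO-mCherry or AAV-CAG-FLEX-tdTomato in serotype 8 or 9, from one lot, at about 2 to 5 × 10^12 vg/mL. Start with 200 to 300 nL per side, roughly 1.6 mm behind bregma, 0.25 mm lateral and 5.8 mm below the skull. Inject at 50 to 100 nL/min and wait ten minutes before withdrawing.

Pilot this in three mice plus a Cre-negative littermate, leaving about eight per group:

- On day 0, inject and, if your design includes it, ovariectomize. Removing the ovaries raises arcuate Kiss1, which should help recombination.
- On day 21, randomize to estradiol or blank implants.
- On day 31, record at a consistent time of day. Stagger surgeries so each mouse gets exactly ten days.

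Your own validation should cover these points:

- Pilot labeling should follow the arcuate distribution, with virtually none in the Cre-negative brain. If it leaks, lower the titer.
- Confirm identity with Kiss1 RNAscope if available, or neurokinin B staining in ovariectomized mice. Kisspeptin antibodies show arcuate somata poorly, and estradiol lowers both peptides, so unstained cells are not necessarily off target.
- Fix recorded slices overnight in 4% paraformaldehyde, then compare placement and labeled cell counts blind to group.
- Weigh each uterus to confirm that the implants worked.

If the implants are already in, remove them, allow about two weeks of washout and follow the same schedule, provided your protocol permits. Otherwise, a prompt injection may still work, because recently suppressed cells can retain enough Cre. This is uncertain for Kiss1, so first stain both groups for Cre protein at the intended injection time. If counts are similar, pilot a Cre-dependent herpes simplex vector, which labels in about three days. Injecting after implant day seven will take exposure beyond ten days, and you will still need to check for unequal labeling. A reporter cross avoids injections in future, but also marks cells that expressed Kiss1 only during development.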